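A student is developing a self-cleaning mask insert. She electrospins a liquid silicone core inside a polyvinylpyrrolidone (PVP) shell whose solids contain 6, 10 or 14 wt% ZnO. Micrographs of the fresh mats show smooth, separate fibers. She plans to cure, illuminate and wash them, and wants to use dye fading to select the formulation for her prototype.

Such micrographs arise because solid PVP holds each fiber's shape, whatever the state of the silicone inside.

**1. Can dye fading identify a usable insert?**

It cannot do so alone. All three mats may become nearly airtight films after washing, keep only about 1 wt% ZnO, and still bleach dye. Particles may disturb curing or mix the layers, although neither explanation is proven.

**2. How should she make the candidates?**

She should spin with ZnO-free PVP onto mesh at 100 °C, cure there for 24 hours, and rinse three times with ethanol. Only then should she immerse the mats in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of their mass. Two hours of 365 nm light at 5 mW/cm² attaches the particles, ready for rinsing and drying.

**3. Which candidate should she choose?**

Among washed mats passing about 80–180 L/(m²·s) at 100 Pa, she should take the lowest loading with adequate activity against an illuminated, particle-free control. Filtration needs its own test.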